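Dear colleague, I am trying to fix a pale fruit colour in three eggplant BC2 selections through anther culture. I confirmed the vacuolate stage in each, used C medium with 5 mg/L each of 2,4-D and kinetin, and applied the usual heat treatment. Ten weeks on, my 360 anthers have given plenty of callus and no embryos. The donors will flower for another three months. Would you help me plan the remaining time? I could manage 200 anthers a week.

In eggplant, the induction medium can decide whether properly staged anthers become callus or give embryos. More plating on C medium is unlikely to rescue your selections, so spend the first month testing an alternative.

Make auxin-free medium with 2.2 g/L MS including vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. For each selection, put three replicates of 15 anthers on it and the same number on C medium.

Chill the buds at 4 °C for 24 hours, sterilise them, and lay the anthers concave side down. After eight dark days at 35 °C, move them to 25 °C with 16 hours of diffuse light. Following induction, subculture on R medium every 15 days.

Score callus and embryos separately from the first week. You may have cotyledonary embryos by one month, but the recipe has been tried on little material, so wait for your counts. Then size the main batch by dividing the embryos wanted by normal embryos per anther. Confirm the regenerants' origin with flow cytometry and markers heterozygous in the donors.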